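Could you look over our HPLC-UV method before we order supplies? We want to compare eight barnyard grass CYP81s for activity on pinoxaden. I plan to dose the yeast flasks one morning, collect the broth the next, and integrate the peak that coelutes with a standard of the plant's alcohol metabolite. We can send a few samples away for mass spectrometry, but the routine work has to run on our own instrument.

Your only product standard is the alcohol, and your harvest comes a full day after dosing. At that point, grass CYP81s that oxidize pinoxaden give the carboxylic acid, and the alcohol is undetectable in the broth. You could be integrating bare baseline for your best enzyme.

Order the de-esterified acid as well, and develop a gradient with an acidified mobile phase that separates both products from the parent and the broth components. If you cannot get that standard, overlay whole chromatograms with an empty-vector control and send the new peaks for fragmentation. Ask for [M+H]+ 347.160 for the acid, 331.165 for the aldehyde and 333.181 for the alcohol. Take an extra sample about 3 hours after dosing to see what your strain makes early on.

Any enzyme that remains blank needs a microsomal assay for the same products. Do that even if its culture handles chlorotoluron, because cells can reveal one activity and miss another. For the routine comparison, integrate both peaks and make P450-dependent acid your main readout.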